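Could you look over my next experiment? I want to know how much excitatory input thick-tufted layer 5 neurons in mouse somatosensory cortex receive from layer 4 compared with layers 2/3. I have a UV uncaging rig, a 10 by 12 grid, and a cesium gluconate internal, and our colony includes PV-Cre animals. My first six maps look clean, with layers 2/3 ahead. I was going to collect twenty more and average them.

Change the protocol before collecting more, because averaging will preserve a bias. Fast parvalbumin interneurons beneath the spot seem to veto spikes in the very cells you are trying to stimulate. Layer 4 may lose proportionally more, which would exaggerate the lead you see. Gabazine is no shortcut, as it makes slices epileptiform.

First, inject your PV-Cre animals with Cre-dependent halorhodopsin and allow 2–4 weeks. Both source layers must show expression.

Next, add a dichroic that passes UV and reflects 593 nm light over the field. Increase the yellow intensity until labeled cells, recorded cell-attached, no longer fire on uncaging.

Then run each grid with yellow off and on, illuminating from 7 ms before the flash through 60 ms afterward. Add up EPSCs beginning at 3–25 ms and deduct spontaneous rate × mean amplitude × 22 ms. At −5 mV, check that early IPSCs shrink while later ones largely survive.

Base your comparison on the silenced maps, treating them as lower bounds. Include on/off ratios for both layers, since the effect's size is not well established.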